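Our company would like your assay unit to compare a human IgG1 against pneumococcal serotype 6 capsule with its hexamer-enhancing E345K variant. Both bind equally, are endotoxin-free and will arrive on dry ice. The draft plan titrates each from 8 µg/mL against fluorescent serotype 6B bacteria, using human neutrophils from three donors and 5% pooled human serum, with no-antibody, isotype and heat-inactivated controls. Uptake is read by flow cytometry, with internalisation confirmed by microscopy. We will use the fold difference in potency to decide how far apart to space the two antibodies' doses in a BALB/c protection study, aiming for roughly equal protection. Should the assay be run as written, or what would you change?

The cytometer will record fluorescence associated with human neutrophils in human serum, while the dosing decision concerns how much antibody protects a mouse. Several steps lie between those two things, and it helps to take them in order.

Fluorescence could come from bacteria stuck to the outside of cells, but the microscopy checks that. Unequal binding or endotoxin could imitate a potency difference, and both have been excluded. Pooled serum may contain its own pneumococcal antibodies, but the no-antibody control will reveal their contribution. The plan should therefore give a fair comparison in a human system.

The harder step is carrying that ratio across species. E345K helps bound antibodies assemble into hexamers, which recruit C1q and start complement deposition. Uptake then combines two routes, one through complement receptors and one through Fc receptors, and the mutation mainly strengthens the first. Its fold advantage thus depends on how well the parent already performs through each. Mouse complement differs in activity, and mouse Fc receptors engage human IgG1 in their own way. If the parent does relatively well with mouse effectors, a large human ratio could shrink, and you would underdose the variant. The error need not cancel between antibodies, because they rely on complement to different degrees.

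Neither additional donors nor heat inactivation would reveal this, since both stay within the human system. Changing only the serum would leave the receptors mismatched. Both components should come from the animal you intend to protect, although even then a dish cannot reproduce tissue distribution or clearance by liver and spleen.

Run the titration with BALB/c neutrophils and BALB/c serum, keeping your controls, and base the dose spacing on that ratio. Use fresh serum kept cold, because mouse complement loses activity easily. I am fairly confident this is the better guide, though the species mismatch is a risk of unknown size and equal protection remains an approximate prediction.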